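Dear Ines,

Seeing a few glowing cells after dosing a cultured epithelial sheet from above, one might announce successful delivery. Those cells can be strays resting on the sheet. A flattened image merges the layers, and only a side view tells them apart. Whenever a method merges neighbors, one gets credit for what the other holds.

That brings me to your plan.

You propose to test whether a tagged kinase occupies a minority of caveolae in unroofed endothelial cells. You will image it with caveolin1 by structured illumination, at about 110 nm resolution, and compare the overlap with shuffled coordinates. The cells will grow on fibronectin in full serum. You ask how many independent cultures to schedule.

Your count also treats coincidence in a picture as belonging, and repeating it only makes any bias more precise. Your caveolae are the sheet, and the likely strays are proteins on adjacent clathrin coats. In fibroblasts these can look caveolar even by sharper STED imaging, despite shuffling and membrane controls. I suspect your overlap would be inflated too, though that needs checking in your cells.

A side view won't help, because both structures share one membrane. Before fixing the number of cultures, run a pilot with clathrin as a third color in the same sample. Score each caveola, since by STED a real subset partner and a clathrin protein can both reach about 20%. Tally separately those farther than a caveolar radius plus your resolution from clathrin, about 160 nm, and vary this untested cutoff. A real partner should persist there. Then choose your replicate number from how much that distant group's occupancy varies between cultures.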